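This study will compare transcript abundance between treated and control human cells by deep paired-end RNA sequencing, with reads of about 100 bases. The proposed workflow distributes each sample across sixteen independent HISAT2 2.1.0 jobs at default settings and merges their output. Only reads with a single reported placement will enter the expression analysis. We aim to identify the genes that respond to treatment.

Distributing a sample this way reclassifies some multimapped reads, raising unique reads by 1–2% and removing up to about a tenth of secondary alignments. We will not interpret this as improved accuracy. Alignment rate barely changes and will not serve as an acceptance criterion.

Before production, one representative sample will be aligned twice intact, to measure noise, and once as sixteen jobs. Version, index, options and threads per process will match. We will compare unique reads, secondary alignments, positions and expression estimates, solely to establish whether distribution affects our results. Differences within noise, or too small to alter conclusions, will permit the proposed workflow.

Larger differences will prompt a repeat comparison using `--no-temp-splicesite` and a shared list of trusted junctions, a remedy that has yet to be validated. Because both arrangements could then overlook unlisted junctions, their spliced reads will also be checked against the intact default run. If a material discrepancy persists or required junctions are lost, all samples will be aligned intact with default settings.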